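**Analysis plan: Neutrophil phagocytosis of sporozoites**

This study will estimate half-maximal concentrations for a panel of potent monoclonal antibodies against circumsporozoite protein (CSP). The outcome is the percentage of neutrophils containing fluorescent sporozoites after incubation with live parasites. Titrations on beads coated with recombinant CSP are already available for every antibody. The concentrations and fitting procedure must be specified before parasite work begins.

The usual first choice would be to reuse the bead concentrations. These would probably all lie on the plateau, leaving midpoints unidentifiable, because antibodies that fade on beads below about 100 ng/mL can drive robust sporozoite uptake at a few ng/mL.

We will therefore test six concentrations, spaced fivefold from 125 to 0.04 ng/mL. Because support for this range is limited, the first run is exploratory. Uniformly high uptake over no-antibody controls will trigger further dilution, while uptake still rising at the top will trigger higher doses with viability checks. Logistic curves will be fitted once the transition is bracketed.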